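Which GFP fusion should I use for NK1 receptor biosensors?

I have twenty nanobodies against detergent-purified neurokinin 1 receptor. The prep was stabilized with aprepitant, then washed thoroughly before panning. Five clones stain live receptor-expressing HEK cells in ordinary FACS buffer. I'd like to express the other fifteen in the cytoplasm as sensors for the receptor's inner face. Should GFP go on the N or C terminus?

Best answer: The C terminus is the usual choice, but you haven't yet shown that those fifteen bind inside. Some may bind outside only when a drug fills the pocket, even though you washed your bait. In the cytoplasm, those would never meet their epitope.

Before cloning, restain all twenty with vehicle, aprepitant, substance P, and two structurally different antagonists. Vehicle and aprepitant matter most, and an analog won't do.

Give cells 10 µM ligand for half an hour at 4°C, add an equal volume of 500 nM nanobody, and leave for an hour. Use more ligand if its diluted concentration, L, leaves L/(L + Kd) below about 0.99. Keep it saturating, usually at 5 µM, in every buffer right up to the cytometer. Gate on a separate surface receptor tag and look for fivefold over identically treated receptor-negative cells.

Titrate anything a drug rescues with and without that drug, since it could be an allosteric modulator. Test the consistent negatives on permeabilized cells, and build your sensors from those that stain specifically there.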